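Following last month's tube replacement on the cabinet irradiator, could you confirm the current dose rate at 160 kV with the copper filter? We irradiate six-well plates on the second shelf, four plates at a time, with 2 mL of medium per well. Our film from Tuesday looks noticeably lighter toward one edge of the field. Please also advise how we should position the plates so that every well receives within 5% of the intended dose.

I can't confirm the dose rate without a measurement on the new tube, and you shouldn't rely on the old value. Check whether the service report includes dosimetry at 160 kV with your filter, current and shelf. Otherwise, ask the responsible physicist to measure it before your next experiment.

The lighter edge most likely reflects the anode heel effect or a field shifted by the replacement. A gradual fade along the tube axis suggests heel effect, which you manage with a smaller area or more distance. A sharp edge suggests a misaligned tube, collimator or filter holder and needs a service visit. To exclude a scanning artifact, rescan the film rotated 180 degrees and check that the light region stays on the same part of the film.

For calibration, warm up the tube and use an ion chamber calibrated for this beam quality, following AAPM TG-61, including half-value layer and timer error. Map the shelf with calibrated radiochromic film at about 2 to 4 Gy, marking its orientation and scanning after 24 hours. Then check the dose at the cells using film beneath wells holding 2 mL in dummy plates, with your usual backing.

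Mark the area that stays within about 3% of the reference dose, leaving some room for calibration uncertainty. Place the plates in a single layer, two by two, centered on the measured field. That block is about 26 by 17 cm, so it needs a uniform circle roughly 30 cm across, and the corner wells may well fall outside it.

If they do, irradiate one or two plates at a time, which is what I'd start with. For throughput, use a shelf farther from the source and recalibrate there. Rotating the whole arrangement 180 degrees halfway through cancels a linear gradient, but won't fix falloff at both edges. Flag any experiments run since the replacement, as their doses may need correcting.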